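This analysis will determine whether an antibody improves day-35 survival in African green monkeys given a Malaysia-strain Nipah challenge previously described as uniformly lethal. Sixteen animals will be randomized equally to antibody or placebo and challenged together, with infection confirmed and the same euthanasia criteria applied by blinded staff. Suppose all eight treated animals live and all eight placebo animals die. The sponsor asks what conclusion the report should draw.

Untreated monkeys sometimes survive this infection, which makes it unsafe to infer protection from a token control and a published death rate. Here, eight randomized concurrent controls measure the baseline directly, and no published figure enters the analysis.

We will compare the arms with a two-sided Fisher's exact test and give the survival difference with its confidence interval. For the supposed outcome, p = 2/12,870, or about 0.00016. On that result, the report will conclude that the antibody protected against death through day 35.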